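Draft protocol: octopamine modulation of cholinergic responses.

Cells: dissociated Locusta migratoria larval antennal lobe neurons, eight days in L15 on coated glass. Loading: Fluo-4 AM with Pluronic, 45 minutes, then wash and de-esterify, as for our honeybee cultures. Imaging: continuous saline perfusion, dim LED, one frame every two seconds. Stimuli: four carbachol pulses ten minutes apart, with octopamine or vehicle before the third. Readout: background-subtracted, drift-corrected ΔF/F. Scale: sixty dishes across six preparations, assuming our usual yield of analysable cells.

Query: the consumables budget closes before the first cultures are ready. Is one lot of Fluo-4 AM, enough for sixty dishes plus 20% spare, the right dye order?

The quantity is sensible if the yield holds, but that yield and the loading recipe appear to come from honeybee cells. What I need to judge is whether locust neurons will hold enough working dye for over half an hour of perfusion.

Bleaching seems a small worry with a dim LED and one frame every two seconds. Carbachol desensitisation is covered by the spacing and the vehicle control. Dissociation also removes the sheath that obstructs dye access in intact tissue.

Getting to the membrane is only the first step, though. An AM ester has to enter, be cleaved and stay in the cytosol, and both esterase activity and export vary between species. Locusts have effective multidrug transport systems, although I don't know how active these are in eight-day neuronal cultures. Fluo-4 is dim at resting calcium and prone to leakage, so weak loading could leave little signal by the third pulse, exactly where octopamine is tested. Drift correction cannot restore that signal, and 20% spare would not help if most dishes failed alike.

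Ordinarily a pilot would settle this, but the budget closes first. I can't say that Fluo-4 will fail, yet I think the risk is substantial enough to pay for an alternative. Cal-520 AM uses the same optics and generally offers better retention and signal over background, though it too needs cleavage.

So I would not order Fluo-4 alone. I would put most of the dye money into Cal-520 AM, with a small amount of Fluo-4, and compare them over the full recording in a few dishes from the first preparation before fixing one dye for the experiment.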